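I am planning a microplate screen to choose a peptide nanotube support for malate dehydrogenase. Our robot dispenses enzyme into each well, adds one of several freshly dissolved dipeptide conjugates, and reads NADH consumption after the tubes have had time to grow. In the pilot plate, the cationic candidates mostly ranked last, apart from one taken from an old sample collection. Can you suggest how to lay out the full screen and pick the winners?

Put finished, purified tubes in the wells and dispense enzyme last. Your present ranking may reflect inhibition by free peptide, so it could eliminate excellent supports. The old sample may simply have assembled in its vial.

Prepare each candidate off the plate at 10–20 mM in assay-compatible buffer. After brief sonication and three days at room temperature, pellet at around 400,000 g for an hour at 4 °C. Remove the supernatant carefully, since carrying it over returns monomer to the assay, and resuspend in clean buffer.

Give every candidate wells containing isolated tubes and wells containing an equal concentration of fresh peptide, alongside enzyme-only controls and enzyme-free blanks. Low rates confined to fresh peptide indicate monomer inhibition. You need this comparison because experience with RubisCO may not transfer to your dehydrogenase.

For ranking, incubate purified tubes with enzyme for 16–20 hours at 4 °C, repellet, and assay the resuspended solids. Divide their activity by the product of free-enzyme specific activity and scaffold mass. Choose the highest values, then retest those candidates from separate batches.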